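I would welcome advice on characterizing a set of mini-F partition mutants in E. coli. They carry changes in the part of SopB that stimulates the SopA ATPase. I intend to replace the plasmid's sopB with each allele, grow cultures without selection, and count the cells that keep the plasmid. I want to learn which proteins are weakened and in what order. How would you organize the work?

Above all, add a second layout in which sopAB comes from a separate plasmid. SopB variants that stimulate the ATPase poorly raise loss barely or only severalfold at their own locus, in cis, so your plan alone would make weak proteins look nearly normal. Supplied in trans at about tenfold the native level, they raise loss hundreds of times and separate in line with their biochemical defects, while wild type stays stable. A constitutive promoter in cis is no substitute.

1. Clone every sopAB allele and wild type, each with its Shine-Dalgarno sequence, under the lac promoter in a low-copy pSC101 vector.
2. Combine each with a test mini-F that retains sopC and lacks sopAB and functional ccdB.
3. Use a host without LacI, such as MC1061, and keep the elevated expression this gives. The effect may come from SopB being scarcer at sopC when made far away, or from the higher Sop level itself. This setup works either way, whereas supply at native levels might not.
4. Make your planned cis replacements too, and run them alongside wild-type and partition-free controls.
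5. Pregrow with selection for all resident plasmids. Dilute into M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, omitting the mini-F antibiotic. Start at 37°C.
6. Sample at intervals, plate on LB, and replica-plate onto medium selective for mini-F.
7. Calculate loss per generation as 1 − (F/F0)^(1/g), where F0 and F are the initial and later fractions carrying mini-F and g is the number of generations between them.
8. Perform at least three assays, and immunoblot SopA to compare expression among the constructs.

Give each allele two columns in your results. Use the cis column to state how stable the natural plasmid is, and sort the table by the trans column to order the proteins.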